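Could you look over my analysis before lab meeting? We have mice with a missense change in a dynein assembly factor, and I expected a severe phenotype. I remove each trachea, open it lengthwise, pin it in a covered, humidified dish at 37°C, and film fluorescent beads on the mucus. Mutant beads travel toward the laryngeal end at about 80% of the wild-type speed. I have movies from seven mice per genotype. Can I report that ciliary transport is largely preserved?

Yes, provided the variation between mice supports it. That percentage would worry me in a live, anesthetized mouse, where exhalation can carry mucus along even though the cilia are paralyzed. Reports on that effect are mixed, so if you ever move to intact mice, check it with breathing and freshly euthanized groups. Your tracheas are lying in a covered dish with no breath passing over them, so you can attribute steady movement toward the larynx to cilia.

I would carry on with the standard analysis:

1. Track beads in matching tracheal regions, blind to genotype, using the same inclusion rules throughout.
2. Calculate each bead's velocity as displacement toward the larynx divided by elapsed time.
3. Average within each trachea, so that your sample size is seven per group.
4. Report 100 × mutant mean/wild-type mean, with a confidence interval.

If the interval excludes a large deficit, say that this allele preserves most cilia-driven transport in tracheal explants. You have no airflow contribution to remove.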